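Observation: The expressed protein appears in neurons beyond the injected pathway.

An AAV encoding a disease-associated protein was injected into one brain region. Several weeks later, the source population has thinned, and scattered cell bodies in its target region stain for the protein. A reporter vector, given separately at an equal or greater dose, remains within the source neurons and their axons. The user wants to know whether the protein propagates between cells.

The telling detail is that the projection died only in the test group.

Likely cause: Disintegrating terminals may release AAV that transduces target neurons. A harmless reporter never creates this condition, so its confinement is no argument for protein transfer.

Main check: Add a group receiving reporter together with the damaging dose. Use the same capsid, promoter, interval and total particle number as for reporter alone. If reporter reaches target cells only when the pathway degenerates, regard the spread as nonspecific. If sensitive staining finds only the test protein there, protein transfer gains support.

Supporting checks: Include a dose that spares the pathway. Calculate percent survival as 100 times the injected-side neuron count over the opposite-side count. Examine terminals with a pathway-specific marker, because sprouting can hide losses from general synaptic stains.

Confirmation: Vector release is inferred from limited evidence, and leaked reporter protein could mimic it. Look for transgene RNA and vector genomes within individual target cells.

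Interim reporting: State that the data cannot separate movement of protein from movement of vector.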